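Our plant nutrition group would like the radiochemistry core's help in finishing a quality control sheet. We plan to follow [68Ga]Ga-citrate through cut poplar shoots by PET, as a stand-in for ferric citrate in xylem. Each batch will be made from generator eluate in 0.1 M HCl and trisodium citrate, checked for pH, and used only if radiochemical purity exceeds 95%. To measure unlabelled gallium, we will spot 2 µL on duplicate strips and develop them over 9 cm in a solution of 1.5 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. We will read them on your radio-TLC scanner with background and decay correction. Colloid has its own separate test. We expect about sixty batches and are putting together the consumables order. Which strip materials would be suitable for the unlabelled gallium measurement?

The mobile phase works out to about 0.11 M acetate and 0.10 M acetic acid, giving a pH near 4.7. I expect anionic gallium citrate to travel near the front. Unlabelled gallium should form weak acetate complexes and hydrolyzed species, so the separation depends on the strip holding those back. The separate colloid test does not settle this, because soluble unlabelled gallium could still travel with the product.

The obvious candidates are silica-impregnated glass fiber, sold as iTLC-SG, and cellulose chromatography paper such as Whatman No. 1. Paper with acetate buffer is familiar from gallium-67 citrate, but that is a finished preparation with ample citrate, where retaining hydrolyzed material does much of the job. Here the test must catch a failed preparation from fresh acidic eluate. Acetate can keep that gallium soluble for a while, and cellulose binds it only weakly. Although results on this differ between laboratories, I see a risk that it would streak or move forward on paper, allowing a poor batch to pass. Duplicate strips would share that error.

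Silica offers surface groups that bind gallium more strongly, so I expect better retention at the origin. However, citrate holds gallium much less securely than the cage-like chelators in common gallium-68 tracers. A slow run on a conventional silica plate could pull gallium out of good product and understate purity. Fast-running iTLC-SG should reduce that risk, and also suits the 68-minute half-life. Plain glass fiber and reversed-phase plates offer no clear advantage for this separation.

The acid in a 2 µL spot should soon be buffered by the advancing solvent, and your corrections cover background and decay. Nine centimeters should be ample to resolve origin from front on the scanner.

I would specify iTLC-SG, and would not list paper as an interchangeable substitute. About 150 strips will cover sixty batches in duplicate, with spares. I am fairly confident of the choice, but before placing the full order I would run fresh citrate-free eluate beside a citrate preparation in this exact buffer, confirming that the eluate stays near the origin and the product moves cleanly away.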